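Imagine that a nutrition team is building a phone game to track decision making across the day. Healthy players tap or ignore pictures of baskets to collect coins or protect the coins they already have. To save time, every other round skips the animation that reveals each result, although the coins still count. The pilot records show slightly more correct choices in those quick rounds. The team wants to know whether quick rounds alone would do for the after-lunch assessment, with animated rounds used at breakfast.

A hasty analysis would blame lunch for a shift that the game itself could produce. Without visible results, people tend to tap less chiefly when losses threaten, so measured Pavlovian bias can climb even while scores improve.

Use the same format at both meals. The evidence is limited, so check the pilot: inspect all four accuracies and compare (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) between round types, allowing for order. Expect quick rounds to show more bias, and remember that either feeling less control or simply growing cautious could explain it.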